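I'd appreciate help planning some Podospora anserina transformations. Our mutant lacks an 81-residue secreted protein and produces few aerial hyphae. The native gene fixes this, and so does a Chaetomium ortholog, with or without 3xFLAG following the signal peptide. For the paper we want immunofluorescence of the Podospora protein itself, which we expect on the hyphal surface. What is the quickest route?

Most people would copy the Chaetomium design and screen transformants until one rescues. Possibly none ever will: a tag that one ortholog accepts can inactivate its functional equivalent, even with normal delivery to the surface.

Try that design, a smaller tag and another site simultaneously. Quantify aerial growth against wild type, mutant and untagged complement, abandoning constructs that repeatedly secrete intact protein without rescue. Preserve your active Chaetomium fusion to image as an acknowledged surrogate. Corroborate its location with westerns of untagged Podospora protein in fractions controlled for purity and cell breakage.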